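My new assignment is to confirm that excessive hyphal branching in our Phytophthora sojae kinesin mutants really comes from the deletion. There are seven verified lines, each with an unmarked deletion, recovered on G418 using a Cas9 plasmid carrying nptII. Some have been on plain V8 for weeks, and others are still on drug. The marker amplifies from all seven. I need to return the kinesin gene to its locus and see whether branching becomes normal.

My first instinct is that G418 is used up. But resistance often fades without selection even though the DNA stays, and a fully silent recipient can be made resistant by fresh nptII with negligible background. The decision that matters most is which line I use, because one with a little remaining expression will bury me in false positives. Reuse would be out if nptII had replaced the kinesin gene, but these deletions are unmarked.

1. I will start subculturing all seven without G418 today, since young transformants lose resistance most readily.
2. I will test them on 50 μg/ml G418 with wild type and a resistant line. Even a thin fringe of growth disqualifies a candidate.
3. I will run RT-PCR on the sensitive ones, using actin and the resistant line as controls. The nptII transcript must be undetectable, whatever genomic PCR says.
4. I will regenerate protoplasts with no plasmid, requiring healthy recovery without drug and empty G418 plates. If anything grows, I will change lines or passage longer and retest. Persistent background means moving to oxathiapiprolin.
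5. I will transform with the kinesin donor and fresh nptII plasmid, again selecting at 50 μg/ml. The donor needs synonymous changes in the old guide sites, because lingering Cas9 and guide could cut it.
6. If the accompanying no-plasmid plates stay empty, I will regard the colonies as probable transformants, isolate single zoospores and genotype them. Only some will have the intended replacement.
7. I will measure kinesin transcript against wild type in growing hyphae before scoring branches, since a correctly inserted gene can be silent.

My first batch will set the screening effort: colonies needed equals lines wanted divided by (fraction correctly edited × fraction of those expressing). The approach has had little testing beyond one strain, so I will validate each recipient and will not assume wild-type yields per protoplast.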